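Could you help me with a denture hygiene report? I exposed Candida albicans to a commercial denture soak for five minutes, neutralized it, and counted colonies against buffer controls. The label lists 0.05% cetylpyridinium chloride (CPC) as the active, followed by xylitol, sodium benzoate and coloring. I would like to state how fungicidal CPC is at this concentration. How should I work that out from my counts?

The sodium benzoate on that label matters. It can suppress CPC without killing anything itself, so your counts could greatly understate the active. Evidence comes from limited virus work, so check it in yeast.

Run the soak beside 0.05% CPC alone and CPC with benzoate added at the product's level. Keep pH, organic load, timing and neutralization identical. Calculate log10(control count / treated count) for each. A drop with benzoate beyond replicate scatter shows inhibition. Take CPC's potency from the CPC-only tubes, and report your existing counts as the soak's performance.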